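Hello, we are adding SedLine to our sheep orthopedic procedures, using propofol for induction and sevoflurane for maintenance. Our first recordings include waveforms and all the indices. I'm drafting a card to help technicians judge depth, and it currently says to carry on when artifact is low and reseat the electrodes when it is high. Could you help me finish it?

Replace both rules with this plan.

First, read the waveform, suppression ratio and muscle activity, whatever artifact shows. In dogs, heavy suppression sometimes triggers flags without movement and sometimes barely any. At its peak, average artifact can be well above awake readings under sevoflurane, yet below them under propofol or isoflurane, and the cause is unknown.

Next, if the trace is nearly flat, muscles are quiet and impedance is acceptable, check dose and blood pressure, and keep the data. Reseat electrodes for poor impedance.

Finally, verify this in your sheep recordings, because the canine evidence is sparse.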